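What we add to a living system in order to watch it can change how it works. Consider the sensitive, slow calcium indicators used in the mouse dentate gyrus. Strong expression makes these normally quiet neurons more excitable, possibly by buffering calcium, and can provoke seizures between apparently normal checks. Even the control animals carry the indicator, so the baseline itself has moved.

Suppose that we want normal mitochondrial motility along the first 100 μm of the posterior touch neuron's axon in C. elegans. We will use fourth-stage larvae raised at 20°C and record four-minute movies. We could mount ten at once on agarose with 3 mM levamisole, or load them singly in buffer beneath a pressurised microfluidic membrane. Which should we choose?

Notice that one route exposes every subject to a neuroactive compound. Any response would be built into all the recordings, with nothing to reveal it. Levamisole is our counterpart of the indicator, and motility our counterpart of firing. You might guess that a paralysed worm has quieter mitochondria, but the pads would overstate how many move and understate how fast.

On the limited evidence available, 3 mM levamisole roughly doubles the moving fraction, with or without the membrane, while anterograde speed falls by about a quarter. Nobody knows why.

Calcium imaging needs some indicator, whereas we can omit our drug entirely. Choose the membrane, accepting that a restrained worm may still differ from a crawling one. Hold pressure constant, check that stationary mitochondria jitter by less than 0.6 μm over five frames, and report moving fraction and directional speeds separately.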